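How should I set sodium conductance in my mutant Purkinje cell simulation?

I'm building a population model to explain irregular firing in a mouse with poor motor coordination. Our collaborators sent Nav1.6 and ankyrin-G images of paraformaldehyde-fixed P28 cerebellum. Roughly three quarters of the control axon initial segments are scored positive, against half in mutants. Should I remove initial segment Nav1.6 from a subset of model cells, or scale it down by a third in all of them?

Those counts can't support either choice yet. Practically all control Purkinje segments should be positive at P28, so the stain is missing channel. Paraformaldehyde or a poor antibody can cause this, and because the misses needn't be equal across genotypes, taking a ratio won't cancel them. Your mutants could be almost all positive too, and even "less channel per cell" is unconfirmed.

Ask your collaborators for new tissue, perfused and postfixed overnight with pH 5.0 fixative containing 3% glyoxal, 0.75% acetic acid and 20% ethanol. They should also screen for a better Nav1.6 antibody on controls, since glyoxal alone isn't known to be sufficient. Have them locate segments by the surrounding Kv1.2-labeled pinceau, provided both genotypes retain it, as granule layer ankyrin-G confuses identification. Once controls are near 100%, compare the per-mouse percentage of those segments containing Nav1.6.

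If the gap closes, drop the model with channel-free cells. Either way, fit conductance to sodium current recordings. Current can fall while the positive fraction, mRNA and total protein all stay unchanged.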